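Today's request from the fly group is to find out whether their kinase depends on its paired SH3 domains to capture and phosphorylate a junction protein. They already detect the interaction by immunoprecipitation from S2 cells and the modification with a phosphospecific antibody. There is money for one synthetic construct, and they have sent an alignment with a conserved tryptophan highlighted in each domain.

I'll spend that construct on excising both SH3 folds, leaving the linker to the kinase domain intact. Swapping the tryptophans could leave defective domains that get in the enzyme's way, and a bare kinase domain could lose linker contacts. Either might make optional domains look essential. I'll read binding and phosphorylation separately beside their wild-type, vector and kinase-dead controls. Normal signals at equal expression would mean that the domains are unnecessary here. Weak signals would leave the question open until we could check folding and afford different cut sites.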